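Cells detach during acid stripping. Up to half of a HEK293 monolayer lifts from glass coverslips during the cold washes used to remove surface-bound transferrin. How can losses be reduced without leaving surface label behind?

Coat the coverslips and keep calcium and magnesium in the washes, because HEK293 cells grip bare glass poorly, especially when cold.

- Use 0.1 mg/ml poly-D-lysine for an hour, then rinse three times with water. If cells still lift, add fibronectin at 10 µg/ml.
- Plate two days ahead and aim for 60 to 70% confluence, since dense monolayers peel off in sheets.
- Add about 1 mM calcium and 0.5 mM magnesium to the PBS. Pipette down the wall, avoid vacuum aspiration and never let the glass dry.
- Strip twice for one minute in ice-cold 50 mM glycine, 150 mM NaCl, pH 3. Follow with two neutral rinses, which help release the iron-free transferrin, and fix immediately.

To confirm stripping, label two coverslips entirely on ice and strip only one. Its signal should approach that of unlabelled cells. If label remains, add a third short strip.

Inspect the cells after each step. If they lift mainly in the acid, try pH 5 acetate-buffered saline with 100 µM deferoxamine for five minutes, followed by a cold neutral wash containing excess unlabelled holo-transferrin, and repeat the control. If losses persist, detach the cells deliberately, label and strip in suspension, and measure uptake by flow cytometry.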